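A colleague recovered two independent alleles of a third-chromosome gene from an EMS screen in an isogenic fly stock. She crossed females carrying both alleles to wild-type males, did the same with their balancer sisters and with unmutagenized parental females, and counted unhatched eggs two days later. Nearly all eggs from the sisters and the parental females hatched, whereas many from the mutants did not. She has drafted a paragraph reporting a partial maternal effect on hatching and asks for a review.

The detail that matters is that the isogenic parent hatches as well as the balancer sisters. Inbred stocks sometimes carry recessive defects that kill a large share of their eggs. Comparison with such a parent can hide a mutation's effect, while comparison with balancer sisters, in which those defects are masked, can inflate it. One would then stage timed embryos and compare genotypes with and without those stalled where the background acts. Here both controls are healthy, so there is no such loss to separate out, and her ordinary hatch comparison is right.

She should finish it as follows.

1. Confirm that all mothers were of similar age, had mated with the same wild-type stock, and laid under the same conditions.
2. Use 300 to 400 eggs per genotype, spread over independent cages and scored after 48 hours at 25°C, so that slow embryos have time to emerge.
3. Calculate each cage's hatch rate as 1 − (unhatched eggs / total eggs).
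4. Show the two controls side by side, so that readers can see that the choice of baseline makes little difference.
5. Report the mutant deficit against each control with a confidence interval. Treat cages as the replicates, because eggs from one cage share mothers and conditions.
6. State that the mothers carried two independent alleles. Unrelated recessive mutations induced on either chromosome should be complemented by the other, which ties the deficit to her gene.

Her conclusion can stand as a partial maternal effect on hatching. The counts do not reveal whether the failed eggs were fertilized or when they stopped developing, and she should make no claim about that. DAPI staging could be useful later for studying the mechanism, but this paragraph does not need it.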